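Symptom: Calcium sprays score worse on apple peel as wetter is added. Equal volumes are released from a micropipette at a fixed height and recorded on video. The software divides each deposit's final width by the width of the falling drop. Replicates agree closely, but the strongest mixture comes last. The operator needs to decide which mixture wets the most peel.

Rank the mixtures by the area they wet at equal liquid volume. Outline the deposits from above, all at the same interval after landing, once they have stopped growing.

Likely cause: Wetter-rich liquid can trap air during pipetting. The camera includes this air in the falling width, and the software then divides by too large a number. For an unchanged deposit, a drop that is half air loses about a fifth of its score. Close replicates cannot exclude a systematic error like this.

To confirm: Calculate Dₗ = (6V/π)^(1/3), which gives millimetres when V is in microlitres. Look for bubbles in drops that exceed Dₗ by more than the scatter of wetter-free controls. If oversized drops look clear, weigh a batch to test the pipette's delivery. This check matters because the effect is known only qualitatively, from one surfactant on one kind of leaf.

To finish: Replace the software's score with √(4A/π)/Dₗ, where A is wetted area. Rank again without bubbly drops, since their bursting can widen deposits.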